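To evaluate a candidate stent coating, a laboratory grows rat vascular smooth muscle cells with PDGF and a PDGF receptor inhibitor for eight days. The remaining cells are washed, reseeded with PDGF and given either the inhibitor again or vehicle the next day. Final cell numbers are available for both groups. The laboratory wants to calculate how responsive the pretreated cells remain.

Let N be the final count these cells would reach with an active receptor, and vN their count under inhibition. The desired quantity is v.

Suppose that suppression left over from pretreatment reduces the vehicle count by a fraction b, while adding nothing in fully inhibited wells. Then:

Observed ratio = vN/[(1 − b)N] = v/(1 − b).

For illustration, v = 0.4 and b = 0.2 would give 0.5. If the receptor never restarted, both groups would reach vN, and responsive cells would appear wholly tolerant.

One ratio cannot determine two unknowns, and no established value of b can be borrowed. We therefore need separate evidence that the receptor is working.

Blot its phospho/total ratio in washed cells (W), cells kept on inhibitor (I) and untreated cells (U), under matched PDGF stimulation. If a fraction f of the lost phosphorylation has returned, W = I + f(U − I), so:

f = (W − I)/(U − I).

Track f over roughly two weeks, including dosing and counting times. Rechallenge when it first nears one, which makes a small b plausible. Further delay lets v itself drift as tolerance reverses. Report changes from starting counts beside the ratio.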